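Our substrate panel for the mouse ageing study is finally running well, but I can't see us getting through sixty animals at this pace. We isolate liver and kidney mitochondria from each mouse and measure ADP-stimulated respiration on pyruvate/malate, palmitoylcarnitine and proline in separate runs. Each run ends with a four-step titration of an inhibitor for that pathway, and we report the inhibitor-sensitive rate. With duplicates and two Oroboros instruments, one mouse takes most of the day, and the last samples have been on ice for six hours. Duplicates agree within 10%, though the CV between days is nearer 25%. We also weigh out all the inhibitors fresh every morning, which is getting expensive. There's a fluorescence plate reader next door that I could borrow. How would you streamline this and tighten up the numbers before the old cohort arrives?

I'd replace each titration with one maximally effective dose, chosen from your existing curves for each tissue, and drop routine duplicates, since most of your noise is between days. Six runs then fit into two rounds, leaving two chambers for repeats. Aim to finish within three hours of isolation. Confirm that single doses match the titration endpoints in a few mice, including your first old ones. If your proline inhibitor is S-5-oxo-2-tetrahydrofurancarboxylic acid, it can miss proline oxidation in mouse kidney, so switch to tetrahydro-2-furoic acid for both tissues if the kidney curves are flat.

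Stop weighing daily, which probably adds variation. Freeze single-use aliquots of inhibitors, ADP and substrates for the whole study at −80 °C, and compare them once against fresh solutions. Keep making pyruvate fresh, along with any inhibitor known to be unstable in solution.

To tighten the numbers, standardize cull time, feeding state and homogenization, air-calibrate daily, and include a frozen reference sample in every protein assay. Plot your existing rates against time on ice, and try normalizing to citrate synthase to see whether prep purity contributes. Above all, balance run order and pair young and old mice on the same day, so that drift can't masquerade as ageing.

Borrow the plate reader for protein and citrate synthase assays. If you need more than two mice a day, a phosphorescent oxygen probe such as MitoXpress runs the whole panel at once, but it needs temperature control, ideally time-resolved detection, and validation against the Oroboros.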